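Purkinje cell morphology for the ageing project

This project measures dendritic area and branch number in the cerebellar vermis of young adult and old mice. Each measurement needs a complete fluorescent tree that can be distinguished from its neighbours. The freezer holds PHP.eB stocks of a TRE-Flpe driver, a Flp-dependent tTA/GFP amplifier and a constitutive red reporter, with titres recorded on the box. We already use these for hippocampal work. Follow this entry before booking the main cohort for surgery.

1. Start at a driver:amplifier ratio of 1:30. Labelling requires enough leaky Flpe to start tTA feedback, and this varies by cell type. CA1 ratios of 1:10,000–1:1,000 supply roughly 30–300 times too little driver here, and even the cortical 1:300 is about tenfold short.

2. Calculate the ratio as (driver titre × driver volume ÷ dilution factor) ÷ (amplifier titre × amplifier volume). Volumes alone mislead when titres differ.

3. With equal titres, mix 3 µl of amplifier, 1 µl of tenfold-diluted driver and 1 µl of twofold-diluted red reporter, or diluent if the reporter runs out. Never thin the finished mixture, because activation falls nonlinearly with genomes per cell.

4. Also prepare 1:10 and 1:100 by diluting the driver about 3.3-fold and 33-fold instead. Use replicates at both ages, since the starting value has little evidence behind it.

5. Inject about 250 nl locally. Retro-orbital delivery gives almost no labelling.

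6. Examine native fluorescence after three weeks. Arbors and spines should be visible without immunostaining.

7. Count green cells among red Purkinje cells. Expect very roughly one in ten, sometimes only one or two per section. Some granular layer interneurons may appear, but essentially no granule cells.

8. Raise the driver if red is strong and green is scarce, because the virus arrived but seldom switched on. If red is weak, check delivery and tropism. Consider another serotype if the cells remain unlabelled.

9. Adopt the ratio that gives separable trees slightly away from the injection centre, since density peaks at the centre.

10. Check cell health in longer experiments, as prolonged tTA and Flpe expression may be toxic. Do not reuse these ratios with Cre-based drivers, which can label more densely, or apply the method to dividing cells.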